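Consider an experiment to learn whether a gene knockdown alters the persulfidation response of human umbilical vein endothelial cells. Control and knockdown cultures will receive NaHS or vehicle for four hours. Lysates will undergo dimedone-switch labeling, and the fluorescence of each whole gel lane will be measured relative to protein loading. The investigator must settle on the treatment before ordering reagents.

The choice of donor depends on the cells, the exposure and the readout. Sulfide salts fall short when HEK293 cells receive a brief pulse and individual sites are quantified by proteomics. Almost no sites then increase measurably, although polysulfide raises nearly all of those measured.

The present experiment measures total signal in human endothelial cells after four hours. NaHS raises persulfidation under these conditions, so it is a suitable inducer and there is no reason to replace it.

Treat the cultures in parallel and label all lysates in the same way. Divide each lane's fluorescence by its protein loading, then express each treated value relative to the corresponding vehicle value. Compare these responses between knockdown and control cultures across independent replicates. Outcomes with sulfide salts vary among laboratories, so confirm the rise in the control cultures, which the design already includes.

The result will describe overall persulfidation after NaHS treatment. It will not identify individual sites or show which sulfur species modified them, but the question requires neither. Order the NaHS and proceed as planned.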